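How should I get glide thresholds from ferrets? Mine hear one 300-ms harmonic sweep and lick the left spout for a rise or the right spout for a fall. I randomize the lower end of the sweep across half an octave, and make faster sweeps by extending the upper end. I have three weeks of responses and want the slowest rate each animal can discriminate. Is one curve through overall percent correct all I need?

That curve could mistake a habit of choosing "rise" for high sounds for poor glide sensitivity. Randomizing frequency leaves the habit intact, and your steepest falls reach highest.

Ferrets may differ from humans, so plot accuracy against base frequency and rate for each direction. Opposite slopes against base, or worsening steep falls, suggest responding by height.

To limit it, train an odd-one-out task. Play a reference, then its copy and its reversal in random order, all covering exactly the same frequencies. Reward choosing the reversal's interval. This measures discrimination, without proving that they perceive direction.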